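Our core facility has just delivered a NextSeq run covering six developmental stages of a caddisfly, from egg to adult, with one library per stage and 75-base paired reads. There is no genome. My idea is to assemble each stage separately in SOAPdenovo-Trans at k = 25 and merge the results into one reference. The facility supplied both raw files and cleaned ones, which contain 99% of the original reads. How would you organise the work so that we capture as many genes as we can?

I would start from the raw files. Retention of 99% suggests very gentle cleaning. That suits Trinity and Trans-ABySS, but it can cost your assembler, at k = 25, around half the BUSCO genes it would otherwise find. All six assemblies would share that handicap, so do not count on merging to repair it.

Pass each library through Rcorrector and then Trimmomatic, clipping adapters before applying SLIDINGWINDOW:4:15 and MINLEN:30. Correction does not replace the trimming, and losing one read in four is acceptable.

This advice rests on limited plant data with longer reads, so pilot it on one stage. Assemble both the gently and strictly cleaned reads, and score BUSCO completeness, full open reading frames and reads mapping back. Also try the strict set at k = 21 and with several k-mers, where SOAPdenovo-Trans may catch or overtake Trinity. Run Trinity too, and use it unless that happens.

Finally, build both a pooled assembly and a merged, clustered set of stage assemblies. Choose between them on complete and duplicated BUSCO genes, since merging can add redundancy along with genes.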